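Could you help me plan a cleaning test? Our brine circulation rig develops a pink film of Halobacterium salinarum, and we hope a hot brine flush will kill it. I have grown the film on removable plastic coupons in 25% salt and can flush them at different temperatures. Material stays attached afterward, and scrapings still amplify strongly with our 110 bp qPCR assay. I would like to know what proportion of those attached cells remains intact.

Dead cells retain amplifiable DNA, so mask it with propidium monoazide (PMA). Adding PMA directly would overstate survival, because salt weakens it and the S-layer appears to obstruct it. Two changes matter most, and you need both.

First, replace your primers with a pair spanning about 580 bp. Short targets too often escape dye damage.

Second, make spheroplasts. Gently disperse and pellet the scrapings, then resuspend in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Sucrose supports the cells at this salinity, but go no lower. Use 20 mM EDTA for biofilm. After ten minutes, check that unheated rods have rounded, adding more EDTA if necessary.

Divide the suspension and bring one portion to 100 µM PMA. Give both ten minutes of darkness, then 40 minutes under 470 nm LEDs, shaking on ice. Lyse 5 µl in 45 µl water and amplify 1 µl.

Calculate ΔCt as dyed minus undyed, and the intact proportion as 2^−(ΔCt − live ΔCt). Require nearly zero from live controls and at least ten from controls heated at 70°C for ten minutes. This approach rests on one strain, so cross-check yours by plating before spheroplasting.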